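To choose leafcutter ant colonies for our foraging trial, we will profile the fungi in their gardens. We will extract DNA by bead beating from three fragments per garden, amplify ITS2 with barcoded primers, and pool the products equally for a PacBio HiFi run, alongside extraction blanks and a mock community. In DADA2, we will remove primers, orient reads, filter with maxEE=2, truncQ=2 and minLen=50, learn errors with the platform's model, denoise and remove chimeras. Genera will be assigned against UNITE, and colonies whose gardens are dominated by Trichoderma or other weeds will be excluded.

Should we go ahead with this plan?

The failure that would matter most is a filter that selectively discards weed sequences and makes an infested garden look clean. That seems unlikely here. ITS2 amplicons run to roughly 300 to 500 bases, so HiFi sequencing should pass over each molecule dozens of times. Even at a modest Q30, a 400-base read carries about 0.4 expected errors, comfortably below your limit of 2. Bases poor enough to trigger truncQ=2 should be rare, and these reads have no systematically deteriorating tail. The 50-base minimum is well below the expected length for either Trichoderma or the cultivar, and you impose no fixed truncation length that would penalize shorter sequences.

Differences in ribosomal copy number, lysis and amplification could shift proportions severalfold, so read fractions will only approximate biomass. For your decision, that is probably tolerable. A threefold bias would turn a weed at 2 percent into about 6 percent, while one at 90 percent would still read as 75 with the bias reversed. Only substantially mixed gardens would be ambiguous, and the mock community should expose gross distortion among the taxa it contains.

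Three fragments could miss a small infected patch, but are much less likely to all miss a weed that dominates the garden. Reagent contamination should be negligible against so much fungal tissue, and your blanks cover it. ITS2 separates some Trichoderma species poorly, but you need only genera, and distinguishing these molds from the Leucoagaricus cultivar is an easy task for it, even if UNITE lists the cultivar under Leucocoprinus.

Yes, go ahead as written. The sampling, controls and settings suit the coarse distinction you need for choosing colonies.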